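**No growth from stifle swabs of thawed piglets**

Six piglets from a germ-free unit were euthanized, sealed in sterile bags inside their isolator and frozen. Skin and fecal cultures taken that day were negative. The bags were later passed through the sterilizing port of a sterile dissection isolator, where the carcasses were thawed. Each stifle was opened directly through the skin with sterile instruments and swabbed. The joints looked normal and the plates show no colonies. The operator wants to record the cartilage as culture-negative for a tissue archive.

**Likely explanation:** The joints contain no bacteria that these cultures can detect, as expected.

**What to consider:** Entering a joint through thawed skin causes trouble in conventionally reared piglets. Their hair and skin folds carry bacteria that can multiply as the body warms and then travel inward on the blade. Those carcasses need 70% alcohol followed by flaming, with normal-looking joints sampled first to show the remaining background.

These animals were germ-free and stayed within sterile enclosures throughout. They had no skin flora to multiply or be carried inward. Direct incision was therefore appropriate, and further skin treatment would have had nothing to remove. Never bring alcohol and a flame into the isolator for this purpose.

**Action:** Complete the routine checks for any negative culture.

1. Match each swab to its animal, joint and cartilage specimen.
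2. Confirm from the log that the bags were intact and that isolator monitoring was satisfactory.
3. Verify that the swabs were rubbed on the joint lining and plated within the laboratory's normal time limit.
4. Check that the media passed their growth checks and that the incubator held the correct temperature and atmosphere.
5. Allow the full incubation period, including any broth or anaerobic cultures that the archive requires, and make the final reading.
6. If everything remains clear, enter the result as no growth under the conditions used. Note that the specimens had been frozen, because freezing can reduce the recovery of some organisms.
7. Archive the cartilage as planned and keep the same dissection procedure for the next batch.

**When to look further:** If colonies appear late, hold the affected tissue, identify the organism and follow the unit's usual procedure for distinguishing a barrier breach from a plating error. Otherwise, no repeat sampling is needed.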